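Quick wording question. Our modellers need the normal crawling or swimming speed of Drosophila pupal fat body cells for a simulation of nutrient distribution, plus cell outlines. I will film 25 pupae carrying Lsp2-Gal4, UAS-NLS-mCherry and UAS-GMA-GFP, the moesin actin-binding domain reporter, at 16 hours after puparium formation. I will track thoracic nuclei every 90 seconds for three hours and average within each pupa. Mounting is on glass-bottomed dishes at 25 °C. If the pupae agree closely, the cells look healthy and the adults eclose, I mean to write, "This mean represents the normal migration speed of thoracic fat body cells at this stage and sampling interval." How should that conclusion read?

The quantity measured is nuclear displacement per interval in cells expressing two reporters. Averaging within each pupa gives 25 independent values, which is the correct unit of replication. Sampling every 90 seconds misses small turns, but the sentence already specifies the interval. Nuclear movement within a cell adds some noise, although it should be modest relative to sustained travel. Temperature is controlled, and gentle imaging on glass is standard.

The remaining step is from labelled cells to normal cells, which assumes that the labels leave motility unchanged. Nuclear mCherry has no obvious connection to propulsion. GMA-GFP, however, binds actin filaments, and these cells propel themselves through contractions of the actomyosin cortex. Lsp2-Gal4 drives strong fat body expression from the late larval stage, allowing the reporter to accumulate before filming. At high abundance, an actin-binding domain could compete with endogenous moesin or alter filament turnover, changing both speed and outline.

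GMA is generally a well-tolerated marker, so such an effect is not established. The proposed checks nevertheless cannot exclude it. Every pupa carries the same construct, so a shared bias would preserve close agreement. Cells moving at an altered speed could look healthy, and eclosion does not require normal fat body speed. Any bias would pass directly into the simulation as an absolute parameter.

Because tracking uses only nuclei, GMA-GFP is unnecessary for the speed measurement. Siblings lacking it provide that value under identical conditions, while the doubly labelled animals still provide outlines.

The conclusion should read: "This mean represents the migration speed of thoracic fat body cells expressing GMA-GFP and NLS-mCherry, at 16–19 hours after puparium formation and 25 °C, sampled every 90 seconds." An effect of GMA-GFP on speed is a credible but unproven risk. Before supplying a normal speed, film siblings carrying only Lsp2-Gal4 and UAS-NLS-mCherry identically, and give the modellers their mean.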